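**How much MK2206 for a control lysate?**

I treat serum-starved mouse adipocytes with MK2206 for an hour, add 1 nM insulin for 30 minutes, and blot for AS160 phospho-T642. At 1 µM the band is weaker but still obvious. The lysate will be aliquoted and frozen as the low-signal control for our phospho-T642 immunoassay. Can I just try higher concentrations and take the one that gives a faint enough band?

**Best answer**

The usual approach is to add inhibitor until the band fades, and its flaw is that it overdoses cells when the aim is to stop Glut4 translocation. MK2206 can eliminate that response while plenty of T642 phosphorylation remains. For that purpose, you would choose the dose from surface Glut4 and confirm that drug-resistant Akt2-W80A restores the response.

Your lysate, however, is a control for a phospho-T642 assay. The phosphorylation is the very thing you want to lower, and you are inferring nothing about cell function from it. Go ahead as planned.

1. Decide how low the control must read, based on your assay's background and working range.
2. Starve matched wells for two hours. Give them vehicle or 0.1, 0.3, 1, 3 or 10 µM MK2206 for an hour, keeping DMSO equal, and then stimulate as before. Include an unstimulated well for comparison.
3. Check that the cells are still attached, and lyse them cold with protease and phosphatase inhibitors.
4. Blot equal amounts of protein for phospho-T642 and total AS160, avoiding saturated exposures. Subtract background and divide the phospho signal by the total, so that lost protein cannot pass for lost phosphate.
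5. Take the lowest concentration that meets your target, and verify that lysate in the immunoassay itself.
6. Prepare the batch and freeze single-use aliquots labeled with the treatment.

Labs differ in what they see with this inhibitor, so check in a small pilot how far the band falls in your cells. If it levels off above your target, try inhibitor without insulin, or use phosphatase-treated lysate prepared without phosphatase inhibitors. You need neither a translocation assay nor a rescue experiment to make this reagent.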